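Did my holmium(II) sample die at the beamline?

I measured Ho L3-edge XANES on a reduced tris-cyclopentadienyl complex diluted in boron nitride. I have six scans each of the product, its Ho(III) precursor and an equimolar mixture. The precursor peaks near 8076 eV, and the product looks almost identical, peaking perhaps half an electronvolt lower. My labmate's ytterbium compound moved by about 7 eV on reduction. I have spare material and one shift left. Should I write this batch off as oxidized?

Keep the batch, because intact material would look like this too. Ho(II) in these complexes is 4f¹⁰5d¹, and a diffuse 5d electron affects the 2p core far less than the 4f electron that ytterbium gains. The expected shift is only about 0.5 eV, too little to rely on alone. Better evidence comes from a faint Ho(III) shoulder that disappears on reduction.

1. Make sure all three materials were measured with identical settings and a simultaneous calibration foil. Use vacuum, an unfocused beam and 100 K or below. A focused beam at room temperature can oxidize these compounds within seconds.
2. Normalize the spectra and calculate d²μ/dE² on one energy grid. Find the lightest smoothing that makes the precursor's shoulder reproducible between scans, and apply it to everything.
3. Find the precursor's extra minimum 2–3 eV below its main peak. Expect it near 8073 eV, but trust your own reference. It is separate from the minimum produced by the main peak itself.
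4. Make the deciding comparison at that energy. The mixture should show a weakened minimum. If both references show it and your product lacks it at comparable noise, the product is predominantly divalent. A residual minimum indicates Ho(III). If you cannot see it in the mixture, its absence in the product tells you nothing. Compare early and late scans for ingrowth.
5. Confirm the small peak shift using dμ/dE = 0. Then expose the sample to air and rescan. The peak should move to the trivalent position. See whether the shoulder appears too, although decomposition products need not resemble the precursor.

This check is qualitative and has no established detection limit, so quoting purity requires a mixture series. It is known from one ligand family and needs validating for others. UV-vis before and after measurement, on material never exposed to air, offers only semiquantitative support, since recovery can lose perhaps 20%, boron nitride scatters light and insoluble products go unseen.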